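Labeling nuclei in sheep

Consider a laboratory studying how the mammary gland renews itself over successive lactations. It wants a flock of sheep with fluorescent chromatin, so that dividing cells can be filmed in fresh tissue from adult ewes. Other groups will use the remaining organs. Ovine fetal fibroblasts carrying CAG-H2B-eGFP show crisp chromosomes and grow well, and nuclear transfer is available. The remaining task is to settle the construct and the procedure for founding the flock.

A reporter for long-lived livestock should be only as bright as the measurement requires. In pigs, strong CAG-driven H2B-eGFP can leave cultures and newborns apparently unharmed, yet be followed by crippling neurological disease at three to five months. Surplus fusion protein is the likely explanation, though neither the mechanism nor a safe dose is established. A heterozygous beta-actin (ACTB) knock-in provides ample signal at about half the intensity, in pigs that stay well and reproduce. Applying it to sheep is a precaution whose success must be checked in the flock.

Begin by directing Cas9 to the 3′ untranslated region of ovine ACTB, at a position that spares the reading frame, stop codon and natural polyadenylation signal. Supply a circular template in which ovine homology arms, each about 1 kb, flank an encephalomyocarditis virus internal ribosome entry site and species-matched H2B fused to eGFP. Exclude promoters, additional polyadenylation signals, drug markers and the intact guide target. One messenger RNA then yields actin and reporter as separate proteins.

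Isolate fluorescent fetal fibroblasts by sorting about four days after transfection. Around 2% is typical for pig cells, and sheep may differ. Derive single-cell colonies and use primers external to the arms to establish both junctions and retention of a normal allele. Select nuclear donors for heterozygosity and uniform labeling, giving no preference to peak intensity.

Observe locomotion in founders and their lambs far beyond five months before building up numbers, since onset could differ between species. Investigate any affected animal by histology of brain, spinal cord and muscle. Maintain the line by wild-type crosses, which give about half carriers, because the health of homozygotes is unknown.

Finally, verify that GFP coincides with DAPI in frozen mammary tissue and every other organ of interest. Paraffin-embedded material loses its fluorescence and must be immunostained for GFP.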